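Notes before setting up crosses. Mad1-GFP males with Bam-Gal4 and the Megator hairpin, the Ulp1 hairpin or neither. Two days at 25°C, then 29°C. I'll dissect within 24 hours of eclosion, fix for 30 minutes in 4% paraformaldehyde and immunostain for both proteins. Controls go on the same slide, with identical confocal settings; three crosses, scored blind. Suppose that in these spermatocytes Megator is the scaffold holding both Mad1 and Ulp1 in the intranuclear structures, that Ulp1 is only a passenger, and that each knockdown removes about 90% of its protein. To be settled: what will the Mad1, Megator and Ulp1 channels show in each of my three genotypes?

I am relying on the hairpins acting early enough in the cells I score. RNAi works best when growth or turnover removes old protein, and nuclear pore proteins can be long-lived. Here Bam-Gal4 comes on in late spermatogonia, before spermatocytes grow enormously, and the shift to 29°C comes days before the cells I will dissect develop. That fits the assumed 90% depletion. Somatic cyst cells and the earliest germ cells should retain their protein, giving me internal staining controls.

Does staining that works in thin cultured cells transfer to a sheathed testis? It needs the structures to survive fixation and antibodies to reach them. Thirty minutes of paraformaldehyde with normal permeabilisation should suffice for tissue this small. Mad1-GFP needs no antibody, and the controls on the same slide would expose poor penetration.

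Could a hairpin silence something else? To change the pattern, it would have to substantially deplete another protein needed for these particular structures, or damage the nucleus generally. Nothing suggests that here. A second hairpin would strengthen a later causal claim, but the possibility does not alter what this model predicts.

With neither hairpin, I expect Mad1, Megator and Ulp1 to colocalise in the intranuclear structures, alongside their nuclear envelope signal. With the Megator hairpin, Megator should be faint, and both Mad1 and Ulp1 should be largely lost from the structures. They will probably become diffuse, though the model does not specify their stability or how much stays at the envelope, and residual Megator may support weak remnants. With the Ulp1 hairpin, Ulp1 should be faint while Megator and Mad1 remain together in the structures, much as in controls.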